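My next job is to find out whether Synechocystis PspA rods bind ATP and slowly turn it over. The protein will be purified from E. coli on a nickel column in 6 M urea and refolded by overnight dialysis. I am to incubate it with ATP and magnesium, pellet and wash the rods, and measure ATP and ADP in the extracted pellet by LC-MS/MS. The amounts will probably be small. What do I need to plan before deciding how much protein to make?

I need enough for samples that never see ATP. PspA prepared this way can give traces of ATP and ADP with none added, and I would mistake those for binding and turnover. I'll keep my ATP-only tube for spontaneous hydrolysis, but it cannot show me anything that comes in with the protein.

Perhaps E. coli nucleotides hang on through the urea, though that idea is untested. Dirty extraction reagents or instrument carryover could look the same. I have to account for nucleotide in the preparation and get rid of assay contamination, so I must know which I have.

First, with fresh reagents, I'll extract two amounts of untreated PspA in replicate, along with buffer alone. These go on the instrument after a clean solvent blank, ahead of any standard or ATP-treated sample. Then I'll spike the extracts with a little ATP and ADP. If I can't see the spikes, I'll improve sensitivity and start again.

Signal in the blanks means cleaning up and repeating. Signal that exceeds the blanks and grows with protein puts the nucleotide in my preparation, without telling me how it got there, and I'll then measure every batch. If the spikes show and the unspiked extracts are empty, this batch needs no correction.

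In the main experiment, I'll split one batch, give ATP to only half, and incubate, pellet, wash and extract both halves identically. Buffer blanks will be extracted and injected among the treated samples, since a separate clean run would miss anything spreading from them.

If the preparation holds enough to matter, my first attempt at a correction will be, for each nucleotide:

Net gain = (mol nucleotide/mol protein) with ATP − (mol nucleotide/mol protein) without ATP.

Added nucleotide that just swaps with bound nucleotide won't register, so I'll call the result net gain. I'll make double the protein, plus enough for the initial check.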